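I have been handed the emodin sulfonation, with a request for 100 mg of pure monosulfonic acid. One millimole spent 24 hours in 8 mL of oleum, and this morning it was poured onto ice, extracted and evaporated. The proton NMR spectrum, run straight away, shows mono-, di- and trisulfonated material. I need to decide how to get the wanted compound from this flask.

A column now would discard future product, because sulfonation reverses once the oleum is gone. I might expect one stubborn disulfonated isomer to survive, but emodin sheds all its extra groups without heating, leaving essentially one monosulfonic acid. So I will stir the whole crude, unneutralized, in acetonitrile/hexane at room temperature for about three hours. The evidence is limited to emodin, and I will confirm it by NMR at one and three hours, sampling both layers and any solid against an internal standard. I will purify when the polysulfonated signals are gone.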